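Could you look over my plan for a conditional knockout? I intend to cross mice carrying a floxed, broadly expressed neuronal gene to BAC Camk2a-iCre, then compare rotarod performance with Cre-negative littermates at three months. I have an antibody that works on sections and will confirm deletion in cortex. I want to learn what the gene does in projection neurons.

Expect to delete it in striatal cholinergic interneurons too, since this driver recombines in about four out of five of them. A cortical stain cannot reveal that loss. Add matched striatal sections from both genotypes, double-labeled for choline acetyltransferase (ChAT) and your protein, and count each marker separately per square millimeter. If ChAT cells remain at normal density but lack the protein seen in controls, they have undergone deletion and survived. In that case, test their role with a more selective manipulation before crediting a rotarod deficit to projection neurons.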